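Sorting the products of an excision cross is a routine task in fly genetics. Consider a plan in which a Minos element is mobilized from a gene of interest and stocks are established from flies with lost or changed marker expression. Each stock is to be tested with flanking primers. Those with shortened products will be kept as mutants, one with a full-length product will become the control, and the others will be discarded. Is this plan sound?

Sorting on band size alone can put a mutant in the control vial and a useful allele in the waste. An excision line can lack detectable protein although Minos has left completely and the coding sequence is unchanged. PCR describes only the amplified segment.

The neurexin allele nrx[313] is an example. Its only identified change, from thinly documented sequencing, is a tiny deletion in conserved intronic DNA about 3 kb from the insertion site. That deletion may remove a regulatory element, or may merely accompany an undetected rearrangement.

The essential amendment is to check protein or phenotype in every line used as a control. Proceed as follows.

1. Establish that the antibody is specific by staining animals that lack the gene.

2. Stain the proposed control, as homozygotes or over a deficiency, together with wild type and a known null. If more alleles are wanted, include the other stocks with full-length products. A few normal stocks do not rule out a rare mutant among the remainder.

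3. Cross each reproducibly dim line to a deficiency and to an independent null, and score both staining and phenotype. If it complements, suspect a second-site mutation or the staining itself.

4. Retain any line that fails to complement, test rescue with a cDNA, and stain all remaining stocks. This assigns the defect to the gene without revealing the causal change. A strong hypomorph and a null can both stain blank.

5. Sequence across the gene, including introns, in that line, wild type and a phenotypically normal excision. Assess the conservation of altered noncoding sites and look for rearrangements. Harmless-looking sequence is no reason to discard a confirmed allele.

The frequency of such alleles is not established, and staining has not been shown to be a better first screen. If PCR delivers the mutants required, keep the plan and verify the control. If it delivers none, or staining is easy, stain every stock before discarding any.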